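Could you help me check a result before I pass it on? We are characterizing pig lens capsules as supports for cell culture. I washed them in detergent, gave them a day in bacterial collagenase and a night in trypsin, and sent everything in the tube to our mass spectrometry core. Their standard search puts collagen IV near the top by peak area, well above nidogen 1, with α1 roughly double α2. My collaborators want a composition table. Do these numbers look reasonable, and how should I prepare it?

Yes, they look reasonable, and I would keep collagen IV in the table. Someone may object that collagenase should have made it nearly invisible. That argument accounts only for the helix, whose fragments a tryptic search overlooks. You also submitted the collagenase-resistant NC1 ends, which are the likely source of your strong signal.

First, map the most intense collagen IV peptides onto their chains. The NC1 explanation has not been established, and this will show whether it fits your capsules. Sparse coverage alone is no reason to reject a large area.

Next, remove cellular proteins and sum the remaining matrix areas. Divide each protein's area by that sum and multiply by 100. List the separate chains as well as each family.

Then compare α1:α2 across replicates. Your value suits the usual two-to-one trimer, though it is only a rough check. If any replicate has little collagen IV, look for incomplete dissolution.

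Finally, label the column as a share of matrix signal. Without absolute standards, you could still be underestimating the collagen present.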